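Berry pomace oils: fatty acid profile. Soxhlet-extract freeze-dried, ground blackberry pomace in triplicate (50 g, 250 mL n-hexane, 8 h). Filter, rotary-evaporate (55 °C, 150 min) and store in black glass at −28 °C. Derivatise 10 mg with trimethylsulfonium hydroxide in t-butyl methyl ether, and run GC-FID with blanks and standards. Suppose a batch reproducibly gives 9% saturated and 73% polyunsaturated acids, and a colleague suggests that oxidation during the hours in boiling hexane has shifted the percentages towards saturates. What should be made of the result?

Your colleague has the direction right, since oxidation preferentially removes polyunsaturates and normalising the peaks then inflates the saturates. The question is how much. Hexane Soxhlet extraction was established on oilseeds, and relies on dry material whose oil is mostly triglyceride with some natural antioxidant protection. Your pomace fits: it is freeze-dried, and its oil comes mainly from tocopherol-rich seeds. Hexane also boils at only 69 °C, and its vapour displaces much of the air above the extract. The long evaporation is cooler and under reduced pressure.

To move saturates from just 8% to 9%, you would have to lose about 11% of all the fatty acids, or roughly a seventh of the polyunsaturates. That would be a badly rancid oil. Even a peroxide value of 20 meq/kg represents only about 0.3% of chains as hydroperoxides, which would move saturates by a few hundredths of a percentage point.

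I would accept 9% saturated and 73% polyunsaturated as this batch's profile. It is what you would expect of blackberry seed oil, rich in linoleic and alpha-linolenic acids. The heating could matter if you were reporting peroxide value or oxidative stability, but it gives no reason to repeat this measurement.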